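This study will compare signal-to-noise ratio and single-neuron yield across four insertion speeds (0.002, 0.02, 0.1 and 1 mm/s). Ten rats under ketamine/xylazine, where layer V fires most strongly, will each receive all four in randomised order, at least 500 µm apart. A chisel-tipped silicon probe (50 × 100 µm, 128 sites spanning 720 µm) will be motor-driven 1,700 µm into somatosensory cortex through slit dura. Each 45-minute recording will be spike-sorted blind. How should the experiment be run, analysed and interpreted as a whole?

I first ask what spike sorting relies on: stable waveforms from neurons that fire often enough to cluster. Rat cortex under ketamine/xylazine generally provides both. Firing bunches into up-states, increasing spike overlap, but dense sites help separate those spikes, and randomised order spreads anaesthetic drift across speeds.

Comparing yields also assumes equivalent tissue, and cortex is layered. Could speed-dependent dimpling move the array out of active layer V? The sites should cover roughly 900 to 1,600 µm, depending on tip length, so losing most of that layer would take an error of several hundred micrometres. With slit dura and a chisel tip, I expect less, and laminar activity and histology can confirm it.

Then there is settling time. The slowest insertion takes about 14 minutes and the fastest under two seconds, so slowly penetrated tissue gets a head start. That could matter early, but 45 minutes is long enough to compare windows matched for time since insertion began and see whether a difference persists.

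I would run it as planned, avoiding vessels, keeping cortex moist and anaesthesia steady, and starting each recording at a fixed time after arrival. With identical sorting criteria, I would compare yield and median unit signal-to-noise per penetration, with rat as a blocking factor and order as a covariate. I expect the slowest speed to give the most units and best signal-to-noise, plausibly through less tissue damage. I would read that as a real benefit for acute recordings with this probe, leaving chronic performance open.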